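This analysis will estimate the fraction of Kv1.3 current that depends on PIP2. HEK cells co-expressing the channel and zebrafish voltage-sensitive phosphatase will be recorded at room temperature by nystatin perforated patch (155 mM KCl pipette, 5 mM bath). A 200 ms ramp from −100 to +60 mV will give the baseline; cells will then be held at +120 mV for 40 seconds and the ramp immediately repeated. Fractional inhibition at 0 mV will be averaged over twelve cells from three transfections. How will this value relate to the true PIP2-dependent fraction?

The comparison assumes that only PIP2 changes between ramps, but the depolarisation acts on the channel as well as the phosphatase. At +120 mV, the zebrafish enzyme depletes PIP2 in roughly a second. Kv1.3 undergoes C-type inactivation with a time constant of roughly 0.2–1 second in low external potassium. Forty seconds therefore spans dozens of time constants, inactivating nearly every channel whether or not it needs PIP2.

Recovery takes roughly tens of seconds at negative potentials, whereas the ramp reaches 0 mV in 125 ms, allowing only about 1% recovery. Waiting does not cleanly solve this, because PIP2 is resynthesised on a similar timescale in perforated patch. Potassium accumulation could also reduce the driving force, but this is minor once inactivation shuts off the efflux.

The measured inhibition will probably be around 90% or more, limited mainly by leak and endogenous current. It will overestimate any partial PIP2 dependence and would look similar with none. A catalytically dead phosphatase (C302S) should expose this, although subtracting two nearly complete inhibitions will not recover the fraction. A better measurement would deplete PIP2 at −80 mV using a rapamycin-recruited phosphatase, with brief test pulses 30–60 seconds apart and an inactive-enzyme control.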